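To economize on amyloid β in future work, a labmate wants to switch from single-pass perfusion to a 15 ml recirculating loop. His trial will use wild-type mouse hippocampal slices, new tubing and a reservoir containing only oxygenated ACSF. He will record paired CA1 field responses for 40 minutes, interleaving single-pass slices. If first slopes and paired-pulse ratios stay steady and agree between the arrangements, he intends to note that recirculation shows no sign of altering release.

His reading is sound. The objection a reviewer might reach for concerns hippocampal synapses exposed to amyloid β oligomers, where low doses can increase release although the standard ratio does not move. Results in that field differ from lab to lab, and an experimenter making a claim about oligomers should check it by imaging release in their own preparation.

This reservoir, however, holds only ACSF. The tubing has never carried peptide, and the mice have no amyloid-producing transgene. Whether oligomers confound the ratio through receptors, terminals or something else, they have to be there to do it. His question is about perfusion, and the ratio has its usual value as an index that tends to fall when release rises.

The interleaved slices already account for time on the rig, and the first slope tracks overall synaptic strength. He should run the trial as written, divide each second slope by the first, and adopt the loop if both measures agree with single-pass perfusion.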